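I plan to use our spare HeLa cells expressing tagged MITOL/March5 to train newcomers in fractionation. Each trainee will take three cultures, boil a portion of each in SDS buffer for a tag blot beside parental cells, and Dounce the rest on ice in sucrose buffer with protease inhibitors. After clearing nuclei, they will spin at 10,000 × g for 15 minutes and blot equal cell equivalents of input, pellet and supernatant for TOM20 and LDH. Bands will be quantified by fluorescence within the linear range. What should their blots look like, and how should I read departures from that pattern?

I expect a tag band in all three boiled samples, near 31 kDa plus the tag, with no matching band in parental cells. That confirms expression only, since I am not probing the fractions for it. TOM20, near 16 kDa, should be mostly in the pellet, and LDH, near 36 kDa, mostly in the supernatant. With equal cell equivalents and linear detection, pellet plus supernatant should roughly equal the material that entered the spin.

Boiling can aggregate a multipass protein such as MITOL, so a weak tag band with signal near the well would suggest that before lost expression. Excess MITOL could also alter mitochondrial shape, but those mitochondria should still sediment at 10,000 × g. Neither seriously threatens the exercise. Substantial LDH in the pellet would suggest carried-over liquid or intact cells, while TOM20 in the supernatant would suggest a disturbed pellet, an inadequate spin or harsh homogenization.

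The likeliest beginner's error, too little Douncing, is the one I could miss. Unbroken cells leave with the nuclei, taking both markers along, and the few broken cells still separate cleanly. If input means the cleared lysate, even the sums will look right. Poor breakage only appears as poor recovery when input represents everything that was in the homogenizer.

I will run the exercise as planned, specifying that input is taken before the nuclei are cleared. Low recovery of both markers will then point to incomplete breakage, while low TOM20 recovery with good LDH recovery will point to mitochondria lost in the nuclear spin or during resuspension. A departure in one culture is probably a handling slip, one repeated across a trainee's three suggests technique, and one shared by everybody sends me back to my own reagents and instructions.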